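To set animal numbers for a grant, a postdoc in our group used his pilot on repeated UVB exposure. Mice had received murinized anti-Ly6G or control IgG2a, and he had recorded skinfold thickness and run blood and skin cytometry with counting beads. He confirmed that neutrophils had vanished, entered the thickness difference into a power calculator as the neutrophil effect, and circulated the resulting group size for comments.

A thickness difference arises from everything an antibody changes, and this one can add monocytes while removing neutrophils. His effect size could therefore be too large or too small. He should use the beads to compare monocytes per microliter and per skin area against irradiated controls, with confidence intervals. Too little is known to predict the increase. If there is one, he should redo the pilot with an alternative such as the weaker rat 1A8, establish that skin neutrophils fall substantially while monocytes stay level, and only then calculate animal numbers.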